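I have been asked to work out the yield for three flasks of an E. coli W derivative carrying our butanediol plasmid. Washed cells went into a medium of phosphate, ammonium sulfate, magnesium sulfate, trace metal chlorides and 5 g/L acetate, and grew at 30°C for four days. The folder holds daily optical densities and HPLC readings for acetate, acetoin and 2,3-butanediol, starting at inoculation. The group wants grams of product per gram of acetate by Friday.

A titer counts product made from every carbon source in the flask, so dividing it by acetate consumed is fair only if acetate supplied the carbon. That fails when growth is helped along with several grams per liter of yeast extract, which can give nearly as much diol with no acetate at all. I would then need an acetate-free control to see the background, and a new medium to get real conversion. I would start with a defined one containing about 0.9 g/L aspartate and vitamins, preferably with a host lacking ldhA and adhE.

What else could these cells have eaten? Everything in the recipe apart from acetate is inorganic, and washing removed the preculture broth. There is no supplement contribution to subtract. The strain also grew as it was, so I have no reason to add aspartate. The ordinary calculation applies.

1. I will check that the peaks lie within the calibrated range, since titers on acetate can be low.
2. I will add acetoin and butanediol at each time point, because cells interconvert them.
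3. I will choose one endpoint for all three flasks and take the rise in that sum since inoculation.
4. I will find the acetate consumed over the same interval, making sure the standards are expressed as acetate and exclude the weight of sodium.
5. For each flask, I will calculate yield = (final diols − initial diols) / (initial acetate − final acetate), with everything in g/L.
6. I will compare the answers with the theoretical maximum of about 0.37 g/g, which should catch any gross error in units.
7. I will report the mean and standard deviation, along with the medium and sampling time.

That figure can go to the group on Friday as the yield on acetate.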